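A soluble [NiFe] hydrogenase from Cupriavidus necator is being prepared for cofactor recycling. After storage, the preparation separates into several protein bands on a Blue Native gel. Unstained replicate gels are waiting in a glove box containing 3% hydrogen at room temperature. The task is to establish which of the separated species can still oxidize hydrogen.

Keep the gel under 100% H2 throughout activity staining. The reason follows from how a band forms.

Color accumulates as enzyme transfers electrons from hydrogen to dye. Approximately, early signal = enzyme amount × active fraction × turnover rate × time. Hydrogen enters twice, since it feeds turnover and helps reactivate oxidized enzyme.

Henry's law gives dissolved H2 ≈ 0.8 mM × partial pressure in atmospheres. The box therefore supplies about 24 µM, against 800 µM from pure gas. If all species slowed equally, longer staining would compensate. They can respond unequally, however, so a major species may stay below detection while its neighbors develop normally.

Accordingly, close one gel in a gas-tight vessel inside the box, with anoxic buffer and 1 mM benzyl viologen. Flush with pure hydrogen at a safely vented station, then photograph without opening until the pattern is complete.

This reasoning is plausible, but the mechanism is unresolved and the evidence covers one enzyme. Test it on a replicate in box gas with identical load, dye and time.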